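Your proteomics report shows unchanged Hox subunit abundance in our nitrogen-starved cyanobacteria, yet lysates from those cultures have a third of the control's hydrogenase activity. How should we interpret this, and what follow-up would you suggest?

My best guess is that a smaller share of the Hox protein is active in the starved lysates. Proteomics counts peptides whether or not the enzyme has its metal centers or is properly assembled. First, though, check that both datasets are expressed per total protein, because starvation degrades phycobilisomes and changes protein per cell.

The likeliest cause is oxidative inactivation or a shortage of reductant in the assay. Prepare fresh lysates anaerobically from three cultures per condition, preincubate with dithionite for 30 minutes, and measure hydrogen evolution with 5 mM methyl viologen and 10 mM dithionite. If the gap closes, the enzyme was intact, and you should keep that activation step. In the same run, mix starved and control lysates equally. Less than additive activity suggests an inhibitor or competing electron acceptor.

Hox uptake activity with benzyl viologen can fade even in anoxic lysates. Desalt a portion of each anaerobically and add 2.5 mM fresh reduced glutathione, which probably helps by removing small inhibitors and favoring reactivation. The benefit is uncertain with dithionite or for hydrogen evolution, so compare with untreated and desalted-only portions.

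If the deficit persists, I'd suspect incomplete maturation, followed by damaged clusters or a dissociated complex. Check the proteomics for lower Hyp proteins and HoxW, immunoblot for unprocessed HoxH, and compare complexes on an activity-stained native gel.

Should those be inconclusive, add nitrate back with and without chloramphenicol and follow activity for several hours. Recovery without protein synthesis would point to reactivation of existing enzyme. For now, report lower extractable activity at unchanged subunit abundance.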